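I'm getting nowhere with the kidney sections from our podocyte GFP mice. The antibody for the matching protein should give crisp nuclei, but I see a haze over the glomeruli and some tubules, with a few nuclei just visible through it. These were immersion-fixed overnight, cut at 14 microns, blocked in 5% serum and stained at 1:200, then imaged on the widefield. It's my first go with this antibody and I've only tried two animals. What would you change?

I'd add antigen retrieval first. Overnight fixation often masks nuclear epitopes and raises kidney autofluorescence, leaving weak nuclei under a haze. Try 10 mM citrate, pH 6, at 95°C for 15 to 20 minutes, with Tris-EDTA, pH 9, on a neighboring section. Use charged slides and dry them well so the sections stay on. Heat destroys GFP fluorescence, so add chicken anti-GFP, and put your target in far-red, where autofluorescence is lowest.

In the same run, include an unstained section and a secondary-only section, imaged at the same exposure as the full stain. Haze in the unstained section is autofluorescence, which a few minutes in 0.1% Sudan Black B in 70% ethanol after staining will reduce. It adds some far-red background, so check it on a spare slide. Haze that appears with the secondary alone is particularly likely if your primary is a mouse antibody, because unperfused glomeruli retain plenty of mouse IgG. Block that with anti-mouse Fab fragments or switch to a rabbit primary.

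If the haze appears only with the primary, compare 1:200, 1:500 and 1:1,000 overnight at 4°C, followed by three ten-minute washes. Include 0.3% Triton X-100 in the block and antibody solutions so the antibody can reach the nuclei.

Section thickness is probably contributing too, since a widefield collects a lot of out-of-focus light from 14 microns of glomerulus. If DAPI also looks blurry there, cut at 5 to 8 microns. Ten minutes on a confocal with your existing slides will show how much of the problem is optical. You're looking for stained nuclei within GFP-positive cells around the outside of the capillary loops.

Work this out on the tissue you have before using more animals. If retrieval doesn't help, perfuse the next mouse with PBS and then 4% PFA, and post-fix for only two to four hours. If that also fails, move to an antibody validated on mouse kidney sections.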